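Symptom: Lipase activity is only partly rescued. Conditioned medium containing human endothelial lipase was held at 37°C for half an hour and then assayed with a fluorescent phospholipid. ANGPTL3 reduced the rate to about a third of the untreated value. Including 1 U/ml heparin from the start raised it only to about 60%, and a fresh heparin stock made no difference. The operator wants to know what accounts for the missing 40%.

Likely cause: This pattern arises when heparin blocks ANGPTL3 but also hastens the enzyme's own inactivation. A half-life shortened from roughly 25 minutes to roughly 15 leaves about 60% of the untreated activity after half an hour, with no contribution from the inhibitor. Dividing by starting activity will not remove that gap.

Remedy: Give the heparin samples their own baseline. Prepare untreated, ANGPTL3-only, heparin-only and combined tubes from one harvest. Withdraw aliquots onto ice after 0, 5, 10, 20, 30 and 60 minutes, and measure blank-subtracted slopes at room temperature. At each time, the remaining inhibition is 1 − (combined / heparin-only). If blockade is complete, those two curves will coincide, and both will sink faster than the untreated curve.

Confirmation: Spike heparin into an incubated, untreated aliquot just before reading. An instant fall points to interference with the assay, whereas a deficit that needs incubation points to inactivation.

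Limits: The destabilization is not widely replicated and its mechanism is unknown, so take its size from your own curves.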